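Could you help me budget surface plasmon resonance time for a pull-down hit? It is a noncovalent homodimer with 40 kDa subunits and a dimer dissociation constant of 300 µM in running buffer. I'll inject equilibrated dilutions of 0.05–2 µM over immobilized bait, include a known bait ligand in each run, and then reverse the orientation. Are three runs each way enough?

Most people would worry that coupling kills the bait, but your known ligand covers that. What catches my eye is self-association, since a site covered by a partner goes undetected. One antibody similarly misses the protein METTL3 in cytoplasm, possibly because partners or folding conceal its site. With a stable dimer, a bait that binds only monomers can fail both ways, apparently shut out of the interface, until a pH pulse splits the immobilized protein.

That requires the candidate to stay paired, however. Your highest concentration is 150-fold below the dimer dissociation constant, so about 99% of the injected protein is monomeric. The immobilized bait will already meet free subunits. Book your three runs each way and analyse them as usual.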